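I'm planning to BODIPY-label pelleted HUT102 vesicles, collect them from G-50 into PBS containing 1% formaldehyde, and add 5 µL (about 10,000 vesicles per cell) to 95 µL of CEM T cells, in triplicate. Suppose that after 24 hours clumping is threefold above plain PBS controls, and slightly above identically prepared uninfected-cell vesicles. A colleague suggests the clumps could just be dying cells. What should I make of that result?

The first thing to establish is what reaches the cells besides vesicles. Adding 5 µL of 1% formaldehyde to 95 µL of culture gives 0.05%, or about 17 mM. Cultured T cells are typically damaged at a few tenths of a millimolar, so even substantial dilution by the column eluate, or reaction with the medium, would leave a toxic dose. Over 24 hours most cells would probably die or become partly fixed, and damaged membranes and released DNA can make them stick together.

Plain PBS lacks this exposure, whereas the uninfected-cell vesicles share it, which fits both preparations producing similar clumping. The vesicles themselves might be toxic, but any such effect is probably minor beside that of the fixative. The slight HUT102 excess cannot establish active adhesion in poisoned cells.

The colleague is therefore probably right, with formaldehyde carryover the likeliest cause, and the threefold rise should not be credited to the vesicles. Collect vesicles for culture into plain PBS, fixing only a separate aliquot for counting. Include a vesicle-free dye and column control, test 0.05% formaldehyde alone, and stain the clumps for viability. Only excess clustering of live cells over the uninfected-vesicle control would support a HUT102-specific effect.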